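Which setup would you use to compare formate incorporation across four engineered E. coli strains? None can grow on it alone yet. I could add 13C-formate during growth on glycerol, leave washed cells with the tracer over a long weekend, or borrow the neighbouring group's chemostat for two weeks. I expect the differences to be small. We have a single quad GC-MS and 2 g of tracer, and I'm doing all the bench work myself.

I'd add the tracer during growth on glycerol and measure protein-bound amino acids. Protein accumulates label, gives strong peaks on a single quad and needs no quenching, so you can manage enough replicates to resolve small differences.

1. Preculture six colonies per strain in M9 with 20 mM glycerol and 20 mM unlabelled formate, plus only essential supplements. Include the parent strain to measure native incorporation.
2. Inoculate washed cells at OD 0.01 into 3 mL of the same medium with 13C-formate, splitting replicates over three days with every strain on each day. Thirty cultures use about 125 mg of sodium 13C-formate. Add one unlabelled culture per strain.
3. Harvest 2 mL at the same OD, around 0.6, and record growth rates, since slower strains can look more enriched without assimilating faster.
4. Wash the pellets, hydrolyse in 6 M HCl at 105 °C overnight, dry thoroughly, and derivatise with 30 µL each of pyridine and MTBSTFA at 70 °C for an hour.
5. Run in random order using selected ion monitoring, keeping peaks below saturation, and correct for natural abundance.

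Choose your main readout beforehand. For a folate-based route, that would be serine, with methionine reporting on the one-carbon pool and alanine showing whether label reaches pyruvate. Watch aspartate and glutamate as well, because label there without any in alanine suggests refixed CO2. Good aeration helps keep that down.

Try the parent and one engineered strain first. If labelling is too low, raise formate to 40 mM, provided growth holds up. If the strains depend on formate to make serine, its labelling will saturate, so compare alanine and growth rates instead.

The chemostat becomes worthwhile if growth rates differ enough to confuse the ranking, ideally for your best two at about 0.1 per hour. Two weeks won't allow good replication of all four. Washed cells are useful for asking whether the pathway works without growth, but over a long weekend you would partly be ranking starvation tolerance.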